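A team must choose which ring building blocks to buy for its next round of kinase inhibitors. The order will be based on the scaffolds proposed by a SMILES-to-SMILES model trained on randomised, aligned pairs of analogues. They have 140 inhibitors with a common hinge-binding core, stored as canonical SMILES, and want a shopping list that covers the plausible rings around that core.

The list can contain only rings the model proposes, so consider how proposals arise. Aligned training pairs often begin identically, and outputs grow left to right. The model therefore probably learns to copy beginnings and edit endings. Canonical strings often begin in a substituent, protecting it while exposing the core.

It follows that each input should open with the core. Shuffle atom numbering and write non-canonical SMILES until one does, then sample, forcing the opening core tokens if possible. Evidence is limited, so compare recovery of known scaffolds against canonical inputs before ordering.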